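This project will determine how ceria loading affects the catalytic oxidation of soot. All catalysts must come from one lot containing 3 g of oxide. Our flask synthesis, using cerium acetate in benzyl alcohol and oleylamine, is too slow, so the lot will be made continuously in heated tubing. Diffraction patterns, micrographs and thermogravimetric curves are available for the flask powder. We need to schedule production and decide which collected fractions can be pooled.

The loading series depends on steady production, which an organic-only feed would interrupt by clogging. We will therefore use boiling water as a carrier, with no back-pressure regulator, because steam is thought to drive the reaction droplets through.

Precursor (0.05 M, 2 mL/min) and water (1.5 mL/min) will merge before heating. They will traverse 1 mm bore fluoropolymer in successive 3 m zones for 120 °C, 180 °C and cooling. The secured outlet will discharge into a vented receiver behind a hood shield.

Each timed fraction will be washed, dried and weighed. Its oxide content will be its mass multiplied by the thermogravimetric residue fraction, expected to be near 0.8. Recovery will be calculated against the theoretical 17.2 mg/min. We will provisionally allow four to five hours.

Since extended operation is poorly characterized, fractions will be pooled only where recovery, diffraction line width and microscopic appearance agree. Catalyst loadings will use corrected oxide mass. Flask powder will not make up any shortfall, because its crystals are likely to be about half as wide.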